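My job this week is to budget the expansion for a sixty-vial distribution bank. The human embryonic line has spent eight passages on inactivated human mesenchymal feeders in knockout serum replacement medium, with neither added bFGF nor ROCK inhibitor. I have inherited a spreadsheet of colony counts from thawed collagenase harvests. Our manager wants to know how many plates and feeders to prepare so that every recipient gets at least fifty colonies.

The budget depends on colonies per harvested well, and that spreadsheet only describes clumps. On these feeders, Accutase single cells can yield more colonies despite poor individual survival. Scaling up the old numbers could commit us to unnecessary plates.

The evidence is too slight to supply a multiplier, so I need my own. I will freeze matched wells by our DMSO procedure, one well per vial, some as clumps and some as strained Accutase single cells. Each preparation goes into triplicate wells of fresh mesenchymal feeders. I will leave bFGF out throughout, since adding it suppresses single-cell recovery here.

Around day 12, I will count alkaline phosphatase-positive colonies that look undifferentiated. Yield is the mean count divided by the fraction of a harvested well seeded into each recovery well. The minimum number of wells is then 60 × 50 divided by the better yield. I will add a margin, including vials for markers and karyotype, since dissociation can select abnormal clones. Recipients will need the same feeders and medium for my estimate to apply.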